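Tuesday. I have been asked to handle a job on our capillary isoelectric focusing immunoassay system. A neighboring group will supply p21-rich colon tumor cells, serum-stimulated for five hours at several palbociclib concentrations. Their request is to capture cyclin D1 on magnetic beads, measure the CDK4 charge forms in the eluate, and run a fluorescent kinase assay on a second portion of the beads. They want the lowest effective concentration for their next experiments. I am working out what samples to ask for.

These signals will come from whatever the antibody selects, after washes that should remove a reversible inhibitor. Cyclin D1 beads collect both p21-bound and p21-free CDK4. Most starts out p21-bound, but palbociclib seems to leave the phosphorylated, active enzyme in the free pool. I could therefore get flat curves for both T172 phosphorylation and activity across perfectly effective concentrations. Using capillaries changes none of that.

First, I need their DNA-labeling time course, to be sure that five hours is still G1.

Second, I need whole lysate at every concentration. I will divide pRb phospho-T826 by total pRb and base my recommendation on that curve.

Third, I need enough extract for three captures, with cyclin D1, cyclin D3 and p21 antibodies. I expect the decreases to appear with p21. I can't simply switch to that antibody, though, because it would miss the active free pool, and CDK2 or CDK7 inhibition would give a similar decline.

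Fourth, I will measure activity, CDK4, cyclin and p21 in each capture. The T172-phosphorylated form should be the most acidic, and I will verify my peak assignment against a two-dimensional gel. I will calculate that peak's area over total CDK4 area, and activity over recovered CDK4. Recovery gets its own column, or the ratios will hide any shift between pools.

Fifth, I will request cells exposed to roscovitine for the entire stimulation. Since they express p21, cyclin-bound phosphorylation should drop, which will tell me that the instrument can register a loss.

Finally, I will deplete p21 from a treated extract and capture cyclin D1 from what remains, expecting to find the activity there. The redistribution is only inferred, from qualitative work in one line, so I want to check it.

If cellular phospho-pRb falls while the cyclin curves stay level, I will tell them that they have no reason to use more drug.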